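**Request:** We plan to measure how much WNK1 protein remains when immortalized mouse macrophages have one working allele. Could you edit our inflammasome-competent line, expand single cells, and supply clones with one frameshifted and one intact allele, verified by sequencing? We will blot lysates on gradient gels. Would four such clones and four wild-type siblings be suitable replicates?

**Reply:** Your cells will grow for weeks after editing, which can weed out those most affected. Something similar possibly occurs when a bacterial metabolic gene is repressed early and weakly repressed cells come to dominate. In lines like yours, complete Wnk1 knockouts appear to be lost, probably through inflammasome-driven death. Obtaining those calls for a parent lacking NLRP3, ASC or caspase-1, or for Cre deletion without cloning.

For that loss to mislead you, however, the missing genotype must belong in your comparison. You want verified heterozygotes, which still restrain NLRP3 and survive cloning. Nulls may well disappear from our plates without changing either of your groups.

We will use your existing line. Four clones per genotype is a reasonable start. Blot three separate lysates from each, normalize to total protein, and treat each clone's mean as one replicate.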